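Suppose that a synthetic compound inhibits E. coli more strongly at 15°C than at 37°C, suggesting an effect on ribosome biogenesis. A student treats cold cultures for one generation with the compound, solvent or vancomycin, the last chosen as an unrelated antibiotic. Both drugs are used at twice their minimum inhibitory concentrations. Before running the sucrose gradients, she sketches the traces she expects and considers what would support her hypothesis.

Most beginners draw three normal peaks for vancomycin. A better sketch allows a fourth, near 40S, because this long, cold exposure can create a particle midway between the subunits. Lysis may be responsible, although the evidence is sparse and predicts neither the peak's height nor the behavior of other drugs. Authentic 50S precursors occupy the same position, so a matching peak from the test compound proves little.

Timing is the most useful discriminator. Add [14C]-uridine with each treatment, and read radioactivity and A260 after about 1%, 15% and 100% of a generation. An assembly block can show within minutes. Once turbidity falls or the vancomycin trace changes, interpret only the preceding samples.

Next, examine composition. Precursors should contain assembly factors and a higher proportion of unprocessed rRNA than equivalent solvent fractions.

Finally, test maturation. Wash treated and solvent cultures, add unlabeled uridine in 1000-fold excess, and allow up to three hours for label to enter finished particles.

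Translation inhibitors also disturb assembly, so run one alongside and verify that protein synthesis continues before proposing a direct mechanism.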